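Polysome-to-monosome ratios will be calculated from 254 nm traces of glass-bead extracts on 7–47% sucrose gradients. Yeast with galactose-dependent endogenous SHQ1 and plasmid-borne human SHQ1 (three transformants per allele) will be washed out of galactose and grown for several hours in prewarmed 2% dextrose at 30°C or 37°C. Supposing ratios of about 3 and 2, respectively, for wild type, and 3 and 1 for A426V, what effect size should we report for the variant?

Your wild type falls from 3 to 2 with warming alone, so the variant's fall from 3 to 1 includes an ordinary temperature response. The appropriate reference is wild-type human SHQ1 at the same temperature, which also shares the wash, the sugar change and any cost of using a human protein in yeast.

One thing that might not cancel is leftover yeast Shq1, along with the snoRNPs and ribosomes made before repression. These help a defective allele more than a functional one, and may disappear at different rates at the two temperatures. However, the separation at 37°C indicates that depletion has gone far enough there to expose a difference, and carryover would tend to shrink that difference. It matters more for the equal ratios at 30°C, which show no defect at this sampling time but cannot establish full function. An empty-vector culture harvested alongside would show how much masking remains.

Ribosome runoff during harvest or shearing by the beads also need not cancel exactly, since both move material from the numerator into the denominator. But going from a ratio of 2 to 1 means that polysomes fall from about 67% to 50% of the combined signal. Handling would have to destroy an extra quarter of the polysomes specifically in the warm A426V samples, across three transformants. That is unlikely with matched processing, particularly when both strains give 3 at 30°C.

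Report that A426V lowers the polysome-to-monosome ratio by about 50%, or twofold, relative to wild type at 37°C (1 versus 2), with no detectable difference at 30°C. The allele-by-temperature effect is likewise (1/2)/(3/3) = 0.5. State the time in dextrose, and describe this as a change in the ratio, since it need not mean that protein synthesis has halved.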